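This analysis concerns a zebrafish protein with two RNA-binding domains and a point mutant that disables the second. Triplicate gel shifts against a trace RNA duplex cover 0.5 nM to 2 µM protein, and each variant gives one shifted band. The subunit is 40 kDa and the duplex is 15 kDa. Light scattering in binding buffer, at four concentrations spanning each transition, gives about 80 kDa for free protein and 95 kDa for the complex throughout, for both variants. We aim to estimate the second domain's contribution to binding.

A shifted band shows that RNA is bound without showing how many proteins it carries. This matters when disabling a domain makes a self-associating protein multimerize, because the mutant and wild-type Kd values then describe different assemblies. Here both variants have the mass of a dimer when free and of a dimer plus one duplex when bound, at every concentration examined. Their stoichiometries match, so we will make the standard comparison without further sizing.

For each lane, we will subtract background and divide shifted signal by total signal. We will fit each replicate to f = fmax[P]/(Kd + [P]), where f is the fraction bound and [P] is the dimer concentration. Because the probe is present in trace amounts, total protein will stand in for free protein.

We will then calculate ΔΔG = RT ln[Kd(mutant)/Kd(wild type)], using the incubation temperature in kelvin and deriving uncertainty from the replicate ln Kd values. The result will be reported per dimer as the contribution of the second-domain contacts removed by the mutation.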